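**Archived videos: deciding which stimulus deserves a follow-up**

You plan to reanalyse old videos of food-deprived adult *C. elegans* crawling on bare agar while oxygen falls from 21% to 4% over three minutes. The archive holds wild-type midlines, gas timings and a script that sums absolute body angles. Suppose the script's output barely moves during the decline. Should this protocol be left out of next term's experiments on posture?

**Diagnosis.** That output is insufficient grounds for dropping it. During this gradual decline, food-deprived adults crawling forward lose undulation and gain turning while total bending changes only slightly. The likely explanation is that the two changes offset each other.

**Fix.** Go back to the midlines and measure each pattern.

1. Keep forward-crawling frames with trustworthy midlines, inspecting coils closely, and convert each to 24 signed angles.
2. Pool the wild-type postures and run principal component analysis. Use the resulting shapes, or eigenworms, for every archived condition you compare.
3. Remove each angle's time average, project onto eigenworms one and two, reconstruct, and put the averages back. This gives the undulation posture.
4. Subtract that from the measured posture to get the turning posture.
5. Total the absolute angles of the undulation, turning and measured postures separately in every frame.
6. Average all three before and during the decline, counting each animal once.

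**Action.** Choose the follow-up experiments from the three traces together, and keep the protocol on the list if either mode responds.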